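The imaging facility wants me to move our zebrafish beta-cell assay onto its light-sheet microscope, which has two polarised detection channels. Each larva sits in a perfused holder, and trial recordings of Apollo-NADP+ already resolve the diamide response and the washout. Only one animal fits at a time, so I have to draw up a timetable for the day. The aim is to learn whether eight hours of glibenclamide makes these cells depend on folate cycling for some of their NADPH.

Anisotropy falls as free NADP+ rises, so on any microscope it reflects both NADP+ production and reduction. Methotrexate present throughout stress can therefore hide its own effect, possibly by stopping NAD kinase from enlarging the pool. I would need pool measurements to confirm that. Counting back from each larva's slot, I'll start glibenclamide at eight hours and 50 µM methotrexate or vehicle at one hour. I'll compare anisotropy after ten minutes of washout minus the pre-diamide baseline. I expect late inhibition to lower this plateau without detectably changing the half-time.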